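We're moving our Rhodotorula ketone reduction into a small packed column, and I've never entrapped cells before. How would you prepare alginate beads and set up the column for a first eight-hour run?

I'd use 2 mm calcium alginate beads and recirculate upward from a stirred reservoir, which is more forgiving than a single pass.

1. Wash fresh cells and suspend 10 g wet weight to 50 mL in 50 mM MOPS, pH 7. Mix with 50 mL of fully dissolved 4% sodium alginate. Avoid phosphate and citrate, which dissolve the beads.
2. Drip through a fine needle into 500 mL of gently stirred 0.1 M calcium chloride. Cure for 30 to 60 minutes and rinse.
3. Load as a slurry into a column about 2.5 by 25 cm, with mesh at both ends and room for swelling.
4. Prepare 200 mL of the same buffer with 10 mM calcium chloride, 5 to 10 mM ketone and your usual cosubstrate, or 2% glucose.
5. Circulate at 3 to 5 mL/min and 25 to 30 °C. Aerate the reservoir gently, since Rhodotorula is aerobic, but keep bubbles out of the bed.
6. Check pH and conversion hourly, and enantiomeric excess at the end.

Shake some spare beads alongside at the same bead-to-liquid ratio. If they do much better, suspect oxygen shortage or channeling, and increase the flow or repack. Use PTFE tubing where possible, because silicone absorbs many ketones.

If conversion is fast and you want continuous output, try a single pass at half a bed volume per hour.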